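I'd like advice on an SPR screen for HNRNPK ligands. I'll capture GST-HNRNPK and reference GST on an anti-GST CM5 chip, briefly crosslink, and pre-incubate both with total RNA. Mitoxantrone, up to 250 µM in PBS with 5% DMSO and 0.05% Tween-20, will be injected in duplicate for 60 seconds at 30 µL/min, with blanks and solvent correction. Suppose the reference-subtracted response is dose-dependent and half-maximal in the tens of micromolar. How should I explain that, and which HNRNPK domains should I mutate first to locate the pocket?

Let's follow the RNA first. HNRNPK binds it, whereas GST largely lets it wash away, so our active surface carries protein plus RNA and our reference carries essentially protein alone. Now we inject mitoxantrone, a cationic intercalator that binds RNA as well as DNA. Whatever sticks to that retained RNA survives reference subtraction, blanks and solvent correction.

Could that be enough? Roughly, 1,000 RU of a 77 kDa fusion gives us only 6 RU if each protein binds one 444 Da drug. Just 100 RU of RNA, binding one drug per ten nucleotides, gives about 14 RU. RNA could easily supply the whole signal, with a half-maximum in this range. Mitoxantrone also self-stacks at these concentrations, further distorting any apparent affinity.

If we then mutate the KH domains, we lose RNA, the drug signal falls, and we appear to have found a pocket that may not exist.

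So our likeliest explanation is binding to retained RNA, and we shouldn't mutate any domain yet. We should repeat with nuclease-treated, high-salt-washed HNRNPK without added RNA, compare it before and after RNA loading, and test an RNA-only surface. Mapping with individual domains becomes worthwhile only if RNA-free protein shows saturable binding at plausible stoichiometry, confirmed in solution.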